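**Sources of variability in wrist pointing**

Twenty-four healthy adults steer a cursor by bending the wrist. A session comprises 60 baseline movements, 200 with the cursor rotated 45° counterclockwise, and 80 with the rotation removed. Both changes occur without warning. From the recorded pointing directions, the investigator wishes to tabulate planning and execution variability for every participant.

The abrupt onset matters because it drives up the fast adaptive state, whose noise appears to increase with its magnitude. Constant-noise fits consequently overstate execution variability and understate planning variability. In each participant's two-rate likelihood, set fast planning variance to s² + κ²x_f², where x_f is that state.

Support is limited, so test error-dependent execution noise as well. Calculate residuals from the noise-free trajectory, then compare their group-averaged lag-one autocovariance, in 21-trial windows, against simulations of both accounts. After onset, planning noise raises this curve and execution noise lowers it, a clearer distinction than AIC provides.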